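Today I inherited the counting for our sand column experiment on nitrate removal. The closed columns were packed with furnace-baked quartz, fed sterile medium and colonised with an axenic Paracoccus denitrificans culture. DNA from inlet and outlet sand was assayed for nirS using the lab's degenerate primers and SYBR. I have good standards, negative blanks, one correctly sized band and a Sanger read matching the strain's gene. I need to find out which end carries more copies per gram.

Degenerate primers, SYBR and DNA from sand make me pause. With natural sediment, that combination can amplify a multitude of unrelated sequences that share one band and go unseen in a Sanger trace. I would then suspect inflated counts and want deep sequencing and background samples.

But this quartz was baked, the feed was sterile, and only one strain went in. There is no diverse community to supply those sequences. For a single genome, the correct band and matching read are reasonable evidence of specificity, so I will quantify in the ordinary way.

I will check a dilution of each extract for inhibition and take copies per reaction from the standard curve. Multiplying by any dilution factor and by elution volume over template volume, then dividing by dry sand mass, gives copies per gram.

Inlet and outlet samples are paired, so I will calculate a log ratio for each column and summarise across columns with a confidence interval. The results can go into the report as nirS abundance, with the usual note about extraction recovery.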